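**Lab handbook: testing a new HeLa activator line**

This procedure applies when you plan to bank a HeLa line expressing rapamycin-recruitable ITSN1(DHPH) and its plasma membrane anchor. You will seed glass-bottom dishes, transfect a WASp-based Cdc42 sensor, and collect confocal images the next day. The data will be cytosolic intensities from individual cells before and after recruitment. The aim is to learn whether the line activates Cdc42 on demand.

1. **Choose the sensor with one WASp CRIB fused to dimericTomato.** This choice matters most. A construct with two adjoining CRIBs looks like the more sensitive option, but in HeLa cells expressing the activator it is at the membrane from the outset, which makes a working line hard to recognize. The dimer partly prevents this and yields approximately double the response of a simple single-domain sensor. A fluorescent protein flanked by two CRIBs offers less improvement.

2. **Cotransfect a plasma membrane marker in another color.** You need a record of the cell outline that does not depend on the sensor.

3. **Acquire baseline images without saturating the detector.** Each cell serves as its own reference. Do not reject a line for a faint resting rim alone, since the dimer does not remove early membrane binding completely.

4. **Add rapamycin to a final 100 nM and image for about five minutes.** This brings the activator to the membrane, where it switches on endogenous Cdc42. Hold focus and acquisition settings constant so that the readings are comparable.

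5. **Review the marker channel and exclude cells that change shape.** Such changes can brighten or dim a region even when no sensor has relocated.

6. **Measure the same cytosolic region at baseline and at the end, subtracting a cell-free background from both.** Background left in the readings makes the fractional loss look too small.

7. **Calculate depletion for each cell as 100 × (1 − after/before).** The ratio puts bright and dim cells on one scale.

8. **Judge the line against an expected loss of about one third.** That is the usual response of this sensor in HeLa cells. If the cytosol barely dims, check activator expression and recruitment before freezing anything. If it dims by roughly that amount as the sensor gathers at the membrane, bank the line.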